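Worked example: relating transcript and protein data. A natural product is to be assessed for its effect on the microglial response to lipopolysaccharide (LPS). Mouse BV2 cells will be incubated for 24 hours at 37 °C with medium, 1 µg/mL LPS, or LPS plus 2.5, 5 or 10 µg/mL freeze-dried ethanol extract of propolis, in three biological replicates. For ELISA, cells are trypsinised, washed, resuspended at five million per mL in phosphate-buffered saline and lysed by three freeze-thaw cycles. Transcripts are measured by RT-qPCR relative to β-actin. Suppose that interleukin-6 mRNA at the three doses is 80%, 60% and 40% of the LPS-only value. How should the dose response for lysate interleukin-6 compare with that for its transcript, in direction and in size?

Interleukin-6 is secreted soon after it is made. A washed-cell lysate therefore contains mainly the small pool in transit, which reflects synthesis around harvest and should broadly follow the mRNA present at that time.

Could toxicity produce the decline instead? It would require substantial damage, and 2.5 to 10 µg/mL is a low range for propolis extract, which typically becomes toxic at tens of µg/mL or more. Moreover, the transcript is expressed relative to β-actin and the lysates are adjusted to equal cell numbers, so simply losing cells would lower neither reading.

Lysate interleukin-6 should thus fall with dose, in the same direction as its transcript. Roughly 80%, 60% and 40% of the LPS-only value is a reasonable first estimate of size, although exact agreement requires unchanged translation and secretion rates, and assay scatter may blur the smallest step. These values describe cell-associated protein at 24 hours, while cumulative release would be measured in the medium.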